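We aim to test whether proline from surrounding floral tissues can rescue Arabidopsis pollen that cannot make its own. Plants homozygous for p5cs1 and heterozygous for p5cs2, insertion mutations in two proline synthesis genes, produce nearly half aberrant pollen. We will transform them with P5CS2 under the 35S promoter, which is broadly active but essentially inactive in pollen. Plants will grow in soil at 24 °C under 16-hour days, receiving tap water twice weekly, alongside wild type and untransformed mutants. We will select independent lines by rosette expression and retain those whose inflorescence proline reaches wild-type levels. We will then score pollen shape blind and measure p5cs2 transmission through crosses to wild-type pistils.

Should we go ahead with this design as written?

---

Nearly half the pollen is aberrant, which fits the half that inherits neither working gene. The parent still has one good P5CS2 copy, so its tissues already make some proline, and we are asking whether a larger supply can save those grains. Leaky transgene expression in pollen could mimic rescue, but 35S is essentially silent there, and independent lines guard against an unusual insertion site.

Silencing or feedback inhibition of the enzyme could leave us with no extra proline. However, we retain only lines whose inflorescences reach wild-type levels, so either failure would be screened out. Nor should better-looking but sterile grains mislead us. With wild-type pistils, p5cs2 transmission should rise from near zero toward one half only if the mutant pollen actually works.

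That leaves the question of where the extra proline sits. Microspores develop in the anther locule without cytoplasmic connections to the parent, and they are fed by the tapetum that lines it. The 35S promoter is weak or inactive in the tapetum as well as in pollen. Meanwhile, an inflorescence extract is dominated by stems, sepals, petals and pistils, with the tapetum contributing a tiny share. A line could therefore pass both our screens while the cells feeding the pollen remain short of proline. Some might move inward from other tissues, but nothing we measure establishes that. Successful rescue would be informative, whereas failure could mean either that pollen cannot use outside proline or that none was delivered.

We should amend the design before starting, because we can be fairly confident of this expression gap, and it carries a substantial risk of a misleading negative. Alongside the 35S lines, we should express P5CS2 from a tapetum-specific promoter such as A9, confirming in anther sections that it is expressed in the tapetum and absent from microspores. We should also measure proline in dissected anthers at the microspore stage before interpreting any failure to rescue. The blind scoring and crosses can stay as they are.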